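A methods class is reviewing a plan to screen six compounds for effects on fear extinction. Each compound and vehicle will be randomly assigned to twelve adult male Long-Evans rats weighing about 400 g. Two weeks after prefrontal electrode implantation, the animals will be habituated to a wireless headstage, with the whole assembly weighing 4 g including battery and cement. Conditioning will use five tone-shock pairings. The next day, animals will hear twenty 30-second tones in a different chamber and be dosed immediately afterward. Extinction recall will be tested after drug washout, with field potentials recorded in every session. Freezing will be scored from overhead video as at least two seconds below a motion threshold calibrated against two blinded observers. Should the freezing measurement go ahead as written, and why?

Could the implant make a rat look as though it were freezing? The load is 4 g on 400 g, or 1% of body weight, carried after two weeks of recovery and habituation. That is unlikely to restrict movement, and the vehicle group carries it too. There is also no cable to restrain the animal or swing across the image while it sits still.

Could a compound cause immobility that I would mistake for fear? A sedative certainly could if it were present during scoring. Here, however, dosing follows the extinction session and recall follows washout, so neither is scored under acute drug action. A lasting motor effect is conceivable, but nothing stated suggests one, and the videos will already show how the animals move between tones.

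What if the rats simply rest during a long run of tones? A motion threshold can confuse rest with freezing, particularly late in extinction. But that session precedes dosing, and assignment is random, so any such error there should not systematically favor a compound.

Might the software miss small movements, or count brief pauses as fear? The two-second minimum excludes momentary pauses, and calibration against two blinded observers addresses whether low motion corresponds to freezing. That correspondence is the assumption I would most want measured, and the plan measures it.

Does changing chambers spoil the comparison? Lighting and background can alter pixel motion, but each compound is compared with vehicle in the same recall setting, so a difference between chambers is shared across groups. Could fear emerge as darting instead? With adult male rats and ordinary tone-shock conditioning, I expect freezing to be the dominant response.

So would I change anything? No, I would let the freezing measurement go ahead as written. I expect the automated scores to track observer judgments closely and to compare extinction recall fairly across treatments, and I am quite confident of that, whether or not any compound works.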